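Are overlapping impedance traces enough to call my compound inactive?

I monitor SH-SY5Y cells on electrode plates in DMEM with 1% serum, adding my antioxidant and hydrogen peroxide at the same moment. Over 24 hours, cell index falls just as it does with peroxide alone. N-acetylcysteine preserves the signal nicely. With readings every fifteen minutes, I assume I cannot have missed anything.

Calling it inactive would overstate a result from one medium. Your DMEM can keep protection from appearing, however often you sample, while leaving N-acetylcysteine effective. Put sister wells into serum-free Neurobasal-A plus 0.4% antioxidant-free B27 the day before, and record fresh baselines. Adjust peroxide until both media give similar injury, keep your simultaneous addition, and confirm any rescue by LDH. Support comes only from carnosic acid, so try that at 5 µM on your instrument. Meanwhile, report no protection detected in DMEM at this injury level.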